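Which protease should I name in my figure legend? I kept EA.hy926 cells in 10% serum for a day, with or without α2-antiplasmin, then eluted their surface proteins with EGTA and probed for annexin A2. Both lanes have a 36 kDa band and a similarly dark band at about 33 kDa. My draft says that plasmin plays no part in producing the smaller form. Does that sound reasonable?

That legend would rule out an enzyme that may well be cutting your protein. In endothelial cultures with serum, much of the 33 kDa form can be made by a chymotrypsin-like activity, probably supplied by the serum. Plasmin yields an almost identical fragment, so blocking either enzyme leaves a band in roughly the same place.

To separate them, run four conditions for 24 hours: untreated, 0.66 µM α2-antiplasmin, 30 µM freshly added chymostatin, and the two combined. Repeat the set on cells first stripped for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution, because plasmin's share is easier to see during recovery.

Blot the eluates with a C-terminal antibody on a gel that spreads out 30–36 kDa. With chymostatin alone, watch for a slightly larger fragment and another near 31 kDa. If those disappear when α2-antiplasmin is also present, leaving almost everything at 36 kDa, both activities contribute.

Write "chymotrypsin-like" in the legend, since that enzyme is unidentified and the cleavage sites are only inferred.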